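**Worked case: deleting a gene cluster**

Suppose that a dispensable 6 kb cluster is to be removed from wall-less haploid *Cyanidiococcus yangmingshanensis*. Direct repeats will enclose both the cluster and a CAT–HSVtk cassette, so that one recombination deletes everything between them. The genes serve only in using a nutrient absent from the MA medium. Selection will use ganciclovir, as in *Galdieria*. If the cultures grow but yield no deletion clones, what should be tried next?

The natural fear is that the deletion is lethal, but these genes are dispensable under the planned conditions.

Attention belongs instead on a selective agent adopted from a related organism. Such an agent may kill in its original host and only retard growth in the new one. Cells that should have been eliminated then crowd out the rare product, and a failure of selection looks like a failure to make that product.

The product here is the deletion, and the crowd consists of cells that retain HSVtk. Ganciclovir inhibits these only slightly in *Cyanidiococcus*, despite being effective in *Galdieria partita*. This is an observed difference whose cause remains unknown. An experimenter unaware of it might decide that 6 kb is too far for the repeats to recombine, and spend months on smaller deletions.

The next attempt should keep the strain and change the drug to 5-fluoro-2′-deoxyuridine (floxuridine). Transfer cells to chloramphenicol-free MA containing 10 µg/mL, about 41 µM. Include wild type, untreated controls and, for a new strain, twofold steps around that dose. At day 7, choose a concentration at which most marker-bearing cells are dead and wild type survives. Continue incubating that culture. Ordinary cassette excision gives outgrowth at about day 21, although a longer deletion may differ. Finally, isolate clones and confirm the deletion with flanking and cassette-specific PCR and restored chloramphenicol sensitivity, since an HSVtk mutation could also permit survival.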